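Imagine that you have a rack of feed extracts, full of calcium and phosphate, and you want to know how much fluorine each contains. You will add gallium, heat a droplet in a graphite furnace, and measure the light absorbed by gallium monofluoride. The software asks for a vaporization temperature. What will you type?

This molecule gives its strongest signal at around 1200 °C. So choosing 1600 °C over 1300 °C wins you no sensitivity, and you pay in interference. Take a simple solution with 0.1 mg/L fluoride. Calcium at 200 mg/L leaves it essentially alone at 1300 °C, yet makes it read about a fifth low at 1600 °C. Phosphate's overestimate worsens too. Staying cooler solves only part of the problem, so dilute toward that fluoride level and let standard addition handle the sensitivity changes left over. Then type 1300.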